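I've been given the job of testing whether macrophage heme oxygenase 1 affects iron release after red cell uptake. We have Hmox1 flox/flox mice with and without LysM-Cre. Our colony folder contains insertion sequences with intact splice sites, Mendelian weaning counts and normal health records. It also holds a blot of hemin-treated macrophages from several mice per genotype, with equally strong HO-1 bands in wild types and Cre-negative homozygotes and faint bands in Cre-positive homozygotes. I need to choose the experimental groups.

I'll compare Cre-positive flox/flox mice with their Cre-negative flox/flox littermates. Crossing a homozygote carrying one copy of Cre to a homozygote without it should give about half of each.

That design fails when the insertion itself damages the gene. The Atf4 allele MGI:4360510 is the reported case I remember, where the cassette disrupts the first splice donor and homozygotes are deficient without Cre. Deleting an already dead gene changes nothing, so an important protein can look irrelevant. With an untested line, I would first sequence the junctions and compare induced protein in Cre-negative homozygotes and true wild types.

Our folder already answers this for our own stock, in the cells I'll be using. Hemin induces HO-1, and the homozygotes make as much as wild types, so retained expression is about one. The splice sites are intact, the animals are healthy, and Cre depletes the protein. There is no reason to repeat that work.

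I'll set up the matings this week, match the groups for age and sex, and analyze iron release with each mouse as one replicate.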